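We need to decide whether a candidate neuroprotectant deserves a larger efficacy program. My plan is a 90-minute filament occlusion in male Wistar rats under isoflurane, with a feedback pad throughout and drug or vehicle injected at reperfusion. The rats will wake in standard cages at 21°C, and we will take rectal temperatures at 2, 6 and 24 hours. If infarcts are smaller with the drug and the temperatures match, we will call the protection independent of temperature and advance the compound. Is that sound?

You could credit the compound with direct protection that really came from cooling before your first reading. Rats kept warm during isoflurane surgery can drop 2–3°C within about an hour of waking in unwarmed cages at 21°C, even on vehicle. A drug that deepened that dip could shrink infarcts and still leave matching two-hour readings.

The dip is known in spontaneously hypertensive males without stroke, so treat it as a risk in your Wistars. Whether stroke changes it isn't established, and you cannot count on fever to offset it.

From waking, house each rat alone with half its cage over a 37°C mat for six hours. First check four to six rats, including stroke animals and both treatments, at waking and at 20, 45, 60, 90 and 120 minutes. Adjust warming and repeat if any fall below about 36°C. Above about 38.5°C, reduce heating and look for fever.

In the main experiment, record core temperature from waking, along with cage-side air temperature. Call the protection independent of cooling only if the curves match and both groups stay near normal.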